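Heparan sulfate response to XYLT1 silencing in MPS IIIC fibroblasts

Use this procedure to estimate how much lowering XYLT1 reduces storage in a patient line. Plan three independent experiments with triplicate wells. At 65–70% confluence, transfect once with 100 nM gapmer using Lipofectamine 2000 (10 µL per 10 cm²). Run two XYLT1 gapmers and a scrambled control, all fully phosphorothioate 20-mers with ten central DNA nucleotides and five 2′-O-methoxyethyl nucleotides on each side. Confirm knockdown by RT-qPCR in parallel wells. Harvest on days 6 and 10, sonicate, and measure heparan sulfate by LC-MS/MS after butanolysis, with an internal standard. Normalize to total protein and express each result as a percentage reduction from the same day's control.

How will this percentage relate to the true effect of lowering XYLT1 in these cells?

Butanolysis LC-MS/MS counts disaccharides released from all the heparan sulfate in the lysate, whether lysosomal, on the cell surface or in harvested matrix. Oligonucleotide and lipid cannot yield those products, and the internal standard should handle modest ion suppression. Any important interference would therefore have to change the cells themselves.

The scrambled gapmer could do that. Phosphorothioates are polyanions that bind heparin-binding proteins and collect in endolysosomes, so they might alter heparan sulfate uptake or turnover. However, all three oligonucleotides share their length, chemistry, dose and lipid. If lowering XYLT1 did nothing, they should shift storage similarly and give a reduction near zero. To manufacture a 30% reduction, the scramble would have to raise heparan sulfate about 43% above both targeting sequences. That is possible but unlikely, particularly when lysosomal degradation is already blocked. A shared proportional effect cancels, while a shared additive effect changes the percentage without creating a difference.

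Growth also matters, because dividing cells dilute their stored material and lower heparan sulfate per milligram of protein. A toxic sequence could therefore skew the comparison. Starting at 65–70% confluence leaves limited room for division, and your protein yields will reveal any large imbalance.

I expect the percentage to be a reasonable estimate of the effect of this knockdown on total cellular heparan sulfate, provided the denominator is the same day's scrambled control and both gapmers agree. Expect it to be much smaller than the mRNA reduction, since existing stores persist, the enzyme takes time to decay and XYLT2 can still initiate chains. It describes six or ten days of treatment, so it may understate the benefit of sustained suppression. Run it as planned, ideally with untreated and lipid-only wells to show whether the treatment also lowers storage below the untreated level.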